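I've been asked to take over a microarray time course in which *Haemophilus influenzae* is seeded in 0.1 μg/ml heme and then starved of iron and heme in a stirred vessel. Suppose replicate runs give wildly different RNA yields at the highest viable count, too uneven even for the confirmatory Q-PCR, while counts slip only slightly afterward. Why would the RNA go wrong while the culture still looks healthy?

Some strains do this when their seed has too little heme: yields turn erratic by the peak, however mild the later fall. My plates only show recovery on agar. The cells may need more internal heme to respire, or scant material may extract unevenly, but I can't say which.

I'll check spike-in recovery, fix the extraction if it varies, and count at least 40 minutes past my final sample. I'll rerun with a 2 μg/ml heme seed, which keeps sensitive strains viable and their transcript data consistent.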